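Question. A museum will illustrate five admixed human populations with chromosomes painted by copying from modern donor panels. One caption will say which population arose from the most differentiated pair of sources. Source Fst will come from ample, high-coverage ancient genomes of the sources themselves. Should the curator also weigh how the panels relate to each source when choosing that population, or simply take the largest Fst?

Model answer. Ranking by divergence alongside an analysis built on substitutes invites caution, since substitutes equally related to two sources can blur them however distinct they are. That is probably why source Fst predicts expected painting accuracy poorly, and the panel contrast Rst somewhat better.

For this to mislead, however, the claim must depend on the painting. The caption concerns differentiation alone, measured in genomes that never pass through the copying model. Some paintings may well be poor, but no change of panels could alter the ranking. The curator should take the population with the largest Fst.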